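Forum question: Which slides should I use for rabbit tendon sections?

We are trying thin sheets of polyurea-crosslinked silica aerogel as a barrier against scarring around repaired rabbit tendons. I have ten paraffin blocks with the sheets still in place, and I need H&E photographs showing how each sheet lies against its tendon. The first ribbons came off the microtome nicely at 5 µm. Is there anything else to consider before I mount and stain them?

Best answer: Most people would reach for Superfrost, then try silane or poly-L-lysine. This aerogel readily comes off all three early in staining, even when it has cut well, so you would probably photograph a tendon beside an empty slot.

Mount your ribbons on glass coated with egg albumin, which can hold the sheet through H&E and coverslipping. The evidence for this is limited, so stain one spare section first. Confirm that the sheet is present before dewaxing and still there under the coverslip, then do the rest.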